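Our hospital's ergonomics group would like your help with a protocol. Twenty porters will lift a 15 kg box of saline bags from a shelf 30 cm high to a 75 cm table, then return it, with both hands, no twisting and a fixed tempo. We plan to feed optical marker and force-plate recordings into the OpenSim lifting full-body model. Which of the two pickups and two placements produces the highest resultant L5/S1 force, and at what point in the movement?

Build the protocol around measured hand forces, because your ranking could otherwise come out wrong. The customary input is F = −(m/2)(a − g) per hand, for box mass m, hand acceleration a and gravity vector g. Expect it to overstate your two table peaks by a fifth to a quarter and the shelf placement by about a tenth, while the shelf pickup may be accurate. It also pushes peaks towards the beginning or end of handling by as much as a tenth of the phase. These figures cannot serve as correction factors, and attaching a rigid box to the hands will not help.

1. Equip both handles with six-axis load cells, and capture their signals simultaneously with the force plates and the markers on porter and box.
2. Convert the forces, moments and points of application to the laboratory frame and enter them as external loads. Do not add the box's mass as well, since the readings already account for it.
3. Use the box's vertical path to mark each pickup and placement. Its first movement may come before the porter has the full weight.
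4. Quarter the lifting and lowering phases, and record the size and time of the early and late peaks in each.
5. Outcomes differ from lab to lab, so check yours before accepting any peak modelled from mass. In a few such runs, overlay L5/S1 force, surface contact and the vertical pelvis residual, the artificial force that keeps the model in balance. Where the residual at a spinal peak is more than 5% of peak net external force, regard the peak as unverified and compare it with the load-cell result. A spike shows inconsistency but does not tell you how large the spinal error is.
6. Give both maximum and root-mean-square residuals in your report.

Rank the four events from the load-cell simulations, and reserve the mass formula for mid-lift loads.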